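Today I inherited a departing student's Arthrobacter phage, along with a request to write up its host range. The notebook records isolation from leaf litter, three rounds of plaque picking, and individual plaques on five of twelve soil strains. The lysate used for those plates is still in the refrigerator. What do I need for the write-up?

A plaque shows that something replicated without showing what it was. Since three pickings can leave unrelated phages together, those five hosts might be split between two. I'll send the refrigerated lysate for de novo assembly and electron microscopy, looking for additional genomes and separate size groups. If there are two, with tails differing well beyond scatter, matching the tail ratio to the tape measure gene length ratio will suggest which is which. Genome-specific PCR on each host's plaques, controlled with uninfected lawn, comes next. Meanwhile, my draft will credit the lysate and call its purity unconfirmed.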